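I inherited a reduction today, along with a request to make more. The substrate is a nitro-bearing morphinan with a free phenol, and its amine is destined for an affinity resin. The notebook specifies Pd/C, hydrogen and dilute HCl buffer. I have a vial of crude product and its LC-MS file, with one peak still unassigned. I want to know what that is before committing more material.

My instinct says over-reduction, but HCl can supply chlorine even under hydrogen, probably to the phenol ring. The evidence is thin, so I need to check this crude myself. I will search the positive-ion data 33.96 above the amine's [M+H]⁺, looking for a coeluting partner two units higher and a third as intense. That pair, eluting apart from my product, would indicate a monochlorinated amine. If I find it, I will remove it before coupling and make the next batch from the free base, with acetic acid replacing HCl.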